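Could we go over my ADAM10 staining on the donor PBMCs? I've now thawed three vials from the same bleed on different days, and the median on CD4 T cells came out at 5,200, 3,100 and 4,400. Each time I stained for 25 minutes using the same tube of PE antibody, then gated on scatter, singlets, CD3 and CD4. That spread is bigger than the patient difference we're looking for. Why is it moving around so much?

My best bet is variation between thaws, especially as you have no viability gate. Damaged cells can sit inside the lymphocyte gate, with altered ADAM10 and nonspecific antibody binding. Add a fixable viability dye, thaw quickly into warm medium with DNase, and keep the rest period identical, say two hours. If your clone is 11G2, apoptotic T cells can look almost negative, probably because exposed phosphatidylserine draws its epitope too close to the membrane. They can still exclude the dye, so add annexin V in calcium-containing buffer and see whether gating them out tightens your medians.

Next is the cytometer, since the same voltages don't guarantee the same signal. Run rainbow beads each session and adjust to a fixed PE target. Staining conditions also matter, so use a million live cells in 100 µL at 4°C with a titrated, saturating amount of antibody, and keep fixation and time to acquisition constant. Antibody decay is unlikely because the signal came back up.

Check your existing files first. If CD3 and CD4 rise and fall with ADAM10, suspect the instrument or staining, and look at the QC logs and compensation. If the 3,100 run has more debris, lower forward scatter or more ADAM10 negative cells, suspect the thaw. Then thaw three vials separately on one day and stain each in duplicate. Disagreement between duplicates means staining, disagreement between vials means freezing or thawing, and agreement throughout means a day effect.

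For the study, run patients and controls together using one master mix. Include a vial of this donor in every batch, so you can normalise to it if variation remains above about 10%.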